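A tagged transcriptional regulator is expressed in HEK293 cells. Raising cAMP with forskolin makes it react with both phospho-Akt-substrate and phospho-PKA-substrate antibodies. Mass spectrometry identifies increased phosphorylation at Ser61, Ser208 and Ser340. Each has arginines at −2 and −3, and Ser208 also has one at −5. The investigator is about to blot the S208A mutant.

**1. What should the Akt-substrate antibody show after forskolin?**

It should still show an induced band, possibly fainter. Predicting a blank lane assumes that the −5 arginine is essential, but this antibody can also recognize PKA-type sites such as Ser61 and Ser340. The PKA-substrate band should persist too. This expectation rests on limited qualitative evidence and supplies no percentage.

**2. How would you establish which residues account for the signal?**

Compare wild type with single, double and triple mutants, each with and without forskolin. Normalize to total recovered regulator, subtract basal from stimulated signal, and divide each mutant's difference by the wild-type difference. Reaching background may take all three substitutions. Verify that the triple mutant still regulates transcription, then restore each serine separately to test its detection.

**3. Would a persistent band show that Ser208 is unused, or that Akt targets the other sites?**

It would show neither. Confirm Ser208 on endogenous protein using a site-specific antibody that fails to recognize S208A. Identify the kinase by comparing insulin with forskolin and Akt inhibition with PKA inhibition, monitoring known substrates throughout.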